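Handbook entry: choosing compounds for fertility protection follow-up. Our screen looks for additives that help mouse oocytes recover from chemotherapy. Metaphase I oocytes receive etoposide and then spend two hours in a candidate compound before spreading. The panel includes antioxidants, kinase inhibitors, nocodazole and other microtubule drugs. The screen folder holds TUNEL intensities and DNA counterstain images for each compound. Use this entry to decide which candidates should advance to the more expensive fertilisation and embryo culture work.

A shortlist sorted by lowest TUNEL could advance the very compounds that leave oocytes damaged. Recovery without microtubules disorganises damaged bivalents and probably shields their breaks from labelling.

1. Score cruciform bivalents in the oocytes that were damaged and then recovered in each compound. Compound-only and freshly damaged controls can look reassuring because they lack that combination.
2. Withhold a rank wherever structure differs from vehicle recovery. Mark low values as probable under-detection, since no correction factor is established.
3. Retest those compounds and any microtubule depolymerisers by comet assay, where lysis removes the access problem. The evidence comes from nocodazole, so other drugs need testing before you assume they behave alike.
4. Include undamaged, freshly damaged and recovered oocytes, with and without compound. Calculate (recovered − undamaged)/(freshly damaged − undamaged) per assay and replicate to allow for different starting damage.
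5. Advance a retested compound only if comets also show less remaining damage than vehicle. Rank the others by TUNEL, which stays useful where structure is preserved.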